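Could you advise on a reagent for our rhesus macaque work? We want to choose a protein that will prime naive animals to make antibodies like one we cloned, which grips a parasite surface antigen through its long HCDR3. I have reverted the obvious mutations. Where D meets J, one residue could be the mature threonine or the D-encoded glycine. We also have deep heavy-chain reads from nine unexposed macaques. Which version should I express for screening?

Let the nine repertoires decide, because each animal builds its own junctions and may favor a third residue. Search long HCDR3s, starting at your antibody's length, for the reverted pattern from the D motif through the J-encoded end. Preserve spacing, anchor that end, leave the V-D junction free, and make the disputed position a wildcard. Tally all twenty amino acids, counting each clonotype once per animal. Express the most frequent, even if binding suffers. Check that it still wins with any one animal removed, and report sparse or nearly tied counts as uncertain.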